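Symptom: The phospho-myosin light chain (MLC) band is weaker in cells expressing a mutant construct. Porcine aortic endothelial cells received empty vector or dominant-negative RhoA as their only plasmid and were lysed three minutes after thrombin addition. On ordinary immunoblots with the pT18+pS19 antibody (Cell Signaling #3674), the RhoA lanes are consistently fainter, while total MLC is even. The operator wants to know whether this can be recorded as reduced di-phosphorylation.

The mutation is in RhoA, so all the MLC on this membrane is native and retains both T18 and S19. Read the weaker band as reduced di-phosphorylation.

That reading becomes unsafe when MLC itself carries S19A. The antibody detects that mutant with a phosphate on T18 alone, so a mutant panel gives bands for wild type and S19A, and none for T18A or T18A/S19A. Specificity therefore needs establishing for each MLC mutant and each assay. In native endothelial lysates, however, singly phosphorylated MLC mostly carries pS19, and the antibody picks out the doubly phosphorylated form.

Action: Proceed with routine densitometry.

1. Choose an exposure without saturated bands and subtract local background.
2. Divide each phospho signal by total MLC from the same lysate.
3. Express that ratio relative to the thrombin-treated vector control.
4. Summarize across independent transfections.

Report a relative decrease in di-phosphorylated MLC. This comparison needs no additional gel to separate the phosphorylated forms.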